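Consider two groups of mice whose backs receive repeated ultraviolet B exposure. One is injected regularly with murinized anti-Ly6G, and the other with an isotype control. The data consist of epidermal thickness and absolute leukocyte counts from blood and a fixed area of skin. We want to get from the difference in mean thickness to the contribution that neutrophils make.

As a simple model, write the thickness difference as ΔT = aΔN + bΔM, where N and M count skin neutrophils and monocytes, and a and b are their unknown per-cell effects. Confirming depletion establishes only ΔN. This antibody can also make ΔM positive, so the second term could cancel or mimic the first. Isolating aΔN therefore requires ΔM near zero. Since evidence for the rise is limited, compare your own blood and skin counts with controls. If monocytes increased, repeat with, for example, the weaker rat 1A8, verifying substantial neutrophil loss and unchanged monocytes before interpreting ΔT.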